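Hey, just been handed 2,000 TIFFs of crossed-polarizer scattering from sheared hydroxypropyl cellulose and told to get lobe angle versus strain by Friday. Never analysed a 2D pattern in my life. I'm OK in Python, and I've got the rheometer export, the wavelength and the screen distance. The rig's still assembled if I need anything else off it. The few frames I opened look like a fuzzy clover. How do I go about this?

Reduce each frame to intensity versus azimuth, then track the clover's rotation.

1. While the rig's assembled, record dark and empty-cell frames at the original settings. Take the empty ones at several plate rotations, since the glass can add narrow streaks that one blank misses. Note the flow and polarizer directions.
2. Load with tifffile, subtract background, find the beam centre, and mask the beamstop, saturated pixels and any streaks seen in the blanks. Keep streak masks fixed and treat masked pixels as missing.
3. Average a fixed ring through the lobes into 5° bins.
4. Fit four periodic peaks plus a baseline with scipy, seeding each frame from the last. Keep all four angles, since shear can distort the clover.
5. Match timestamps to the rheometer export, using shear onset to synchronise, and interpolate strain.

Overlay the fitted angles on 20 scattered frames before running everything. Crossed polarizers can themselves produce a clover, so lobe angle isn't automatically molecular orientation.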